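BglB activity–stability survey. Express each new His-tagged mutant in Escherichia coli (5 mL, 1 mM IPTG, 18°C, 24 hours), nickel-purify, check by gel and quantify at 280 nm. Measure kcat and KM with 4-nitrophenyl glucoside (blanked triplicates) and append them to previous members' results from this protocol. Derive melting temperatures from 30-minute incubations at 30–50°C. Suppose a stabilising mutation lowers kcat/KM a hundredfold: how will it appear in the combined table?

Let's start with what this method relies on. It suits a soluble enzyme that purifies cleanly, gives measurable colour and loses activity within the heating range. BglB is such an enzyme, with a wild-type midpoint of roughly 40°C. Our mutant is more stable, so it should express and stay folded at least as well, and its absorbance at 280 nm should be a fair measure of enzyme concentration.

Now we are pooling results from different people, preparations and days. Could that imitate or conceal the mutation's effect? Differences in purity, active fraction, pipetting and room temperature might shift kcat/KM by tens of percent, or roughly twofold on a bad day. We would need a shift approaching a hundredfold to erase this result. With a shared protocol, gel checks and normalisation to protein, that is implausible, although batch effects would matter for ranking mutants close to wild type.

We also need enough signal. Wild-type kcat/KM on this substrate is roughly 10^5 per molar per minute, leaving our mutant near 10^3. With micromolar enzyme and 10 mM substrate, that gives on the order of micromolar to ten micromolar nitrophenol per minute, which we can readily measure above the blank. Nickel purification leaves little competing host activity. The thermal assay compares each sample with its own maximum, so low activity does not itself move the midpoint. If the loss comes mainly from a high KM, we may not reach saturation, but the initial slope still gives kcat/KM.

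So the mutant should appear as what it is: an entry with kcat/KM about 1% of wild type, two log units down and well outside batch scatter, alongside a raised melting temperature. A typical gain of a few degrees fits within our range, and only an unusually large one would need reporting as above 50°C.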